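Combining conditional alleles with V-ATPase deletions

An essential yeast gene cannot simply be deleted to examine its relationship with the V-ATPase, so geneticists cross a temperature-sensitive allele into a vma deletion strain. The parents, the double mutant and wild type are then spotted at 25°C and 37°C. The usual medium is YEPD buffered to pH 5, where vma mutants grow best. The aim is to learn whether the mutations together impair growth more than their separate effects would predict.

It is tempting to assume that the conditional parent will fail at 37°C on any rich medium. On pH 5 YEPD, however, glc7-12 and rsp5-1 single mutants both grow at that temperature. The severe defect appears when either is combined with a vma deletion. One allele affects a phosphatase and the other a ubiquitin ligase, so a function seemingly unrelated to pH is no reason to dismiss suppression.

Begin by spotting the conditional parent and wild type on buffered and unbuffered YEPD at both temperatures. If the mutant grows at 37°C only with buffer, the medium suppresses it. Next, compare all four genotypes on a single buffered plate at each temperature. Multiply the single mutants' fitnesses, each relative to wild type, to obtain the expectation for no interaction. A double mutant well below that product shows a negative interaction. Suppression makes this comparison possible, since a parent that could not grow would conceal further damage.

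The supporting observations are qualitative and cover just two alleles, and the mechanism is unknown. Test each new allele or background directly.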